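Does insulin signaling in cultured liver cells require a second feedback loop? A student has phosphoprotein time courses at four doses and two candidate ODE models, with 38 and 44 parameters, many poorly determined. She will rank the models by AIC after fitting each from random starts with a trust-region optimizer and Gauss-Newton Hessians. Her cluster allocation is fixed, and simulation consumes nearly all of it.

**1. How could optimization change which model wins?**

AIC equals twice the parameter count plus twice the minimum negative log-likelihood. Missing one model's minimum by five units adds ten to its AIC, which could reverse the ranking. She needs to reach each best fit repeatedly within her budget.

**2. Since matrix calculations cost almost nothing, should she solve each trust-region subproblem exactly?

Usually she should not. Exact steps tend to yield fewer successful starts per gradient evaluation, probably because they track the approximate Hessian's errors more faithfully. She should orthonormalize the bound-scaled gradient ĝ and Newton direction −H⁺ĝ into Q, where H⁺ is the scaled Hessian's pseudoinverse. She then minimizes ĝᵀQq + ½qᵀQᵀHQq within the trust radius and converts Qq back to parameter units.

**3. What should she verify before ranking the models?**

Findings differ between laboratories, so she should try both solvers from identical starts. For each model, she counts runs within two negative log-likelihood units of its best pooled fit and divides by total gradient evaluations. After inspecting both numbers, she adopts exact steps only if they clearly win.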